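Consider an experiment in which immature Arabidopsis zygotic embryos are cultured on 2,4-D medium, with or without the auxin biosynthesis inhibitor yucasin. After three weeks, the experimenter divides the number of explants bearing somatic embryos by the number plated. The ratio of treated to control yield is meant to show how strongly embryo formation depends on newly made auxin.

An explant must survive before it can respond. Yield is therefore Y = S × E, where S is the surviving fraction and E is the fraction of survivors forming embryos. The question concerns E.

Plating directly onto yucasin can drive S to zero, leaving E undefined whatever the controls do. It follows that you must protect and measure S. Culture all explants without inhibitor for one day, transfer them to yucasin or solvent, count survivors, and calculate E = Y/S. Only one laboratory has described this lethality, so check survival yourself. Without S, zero yield is uninterpretable.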